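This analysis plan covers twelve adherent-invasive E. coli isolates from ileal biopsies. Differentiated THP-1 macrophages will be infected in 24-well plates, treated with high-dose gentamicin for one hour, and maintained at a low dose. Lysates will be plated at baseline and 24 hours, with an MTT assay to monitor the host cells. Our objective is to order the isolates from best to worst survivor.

Because live exit into gentamicin can resemble clearance despite normal MTT readings, wells will be washed twice at 22 hours and given drug-free medium. At 24 hours we will plate the entire supernatant (S) and lysate (L). Isolates will be ordered by L over baseline, with S/(S+L) alongside. None with high release will be declared a poor survivor.

Beforehand, each isolate's macrophage-free supernatant will be plated every twenty minutes, as optical density may miss initial growth. Any multiplication within two hours will trigger a shorter window, ending before counts rise.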